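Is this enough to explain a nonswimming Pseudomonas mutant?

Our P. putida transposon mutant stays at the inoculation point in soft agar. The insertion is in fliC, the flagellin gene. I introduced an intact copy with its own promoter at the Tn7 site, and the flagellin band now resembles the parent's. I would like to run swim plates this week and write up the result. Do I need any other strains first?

A Western blot reports a population average, so a normal band can conceal small errors in protein balance or timing. That matters for dosage-sensitive systems such as ParA and ParB in P. aeruginosa. There, a parB mutant with an added copy can look right on a blot yet remain defective in segregation and motility, and causation is best tested by repairing the original locus.

Your insertion is in fliC, however. Flagellin is the building block of the filament, its loss directly explains the failure to swim, and supplying it from another site is routine. The partition proteins' delicate balance is not involved, so go ahead with ordinary complementation.

The only extra strain you need is the mutant carrying an empty Tn7 insertion. Inoculate it alongside the parent, mutant and complemented strain on the same batch of soft agar, using independent cultures, and measure halo diameters at one time point. If the intact gene restores swimming and the empty insertion does not, you can attribute the defect to loss of fliC.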